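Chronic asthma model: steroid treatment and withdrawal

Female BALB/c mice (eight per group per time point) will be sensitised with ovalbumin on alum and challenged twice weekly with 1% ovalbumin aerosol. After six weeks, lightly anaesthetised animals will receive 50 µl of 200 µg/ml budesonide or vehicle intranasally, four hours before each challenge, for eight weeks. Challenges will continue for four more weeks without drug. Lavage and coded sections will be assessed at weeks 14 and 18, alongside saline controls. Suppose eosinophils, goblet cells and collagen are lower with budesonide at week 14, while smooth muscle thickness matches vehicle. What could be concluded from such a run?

Such a run would show that budesonide, begun after six weeks of challenge, reduces eosinophilia, goblet cell metaplasia and collagen accumulation without detectably reducing smooth muscle thickness. Provided vehicle mice have thicker muscle than saline controls, that feature is less responsive to this regimen than the others.

Poor intranasal delivery might seem to explain the unchanged muscle, but it would require too little active drug to reach the airways. Each dose is 10 µg, roughly 0.5 mg/kg, and 50 µl under light anaesthesia is readily aspirated into the lungs. More decisively, three lung endpoints responded in the same animals, including collagen within the airway wall. The dosing was therefore effective.

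The conclusion applies to this dose and duration, and eight mice per group could miss a small muscle effect. Lower collagen means less than with vehicle, which could reflect slowed deposition or reversal. Week 18 will show whether the benefits persist: a return towards vehicle values would indicate dependence on continued treatment, while a sustained gap would indicate benefit lasting four weeks despite ongoing challenge.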